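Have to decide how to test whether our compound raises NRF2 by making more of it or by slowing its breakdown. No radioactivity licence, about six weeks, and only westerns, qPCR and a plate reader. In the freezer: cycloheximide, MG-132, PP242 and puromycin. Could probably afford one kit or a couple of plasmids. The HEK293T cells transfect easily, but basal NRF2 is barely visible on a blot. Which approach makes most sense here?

I'd measure NRF2 accumulation with degradation blocked, and spend the money on an NRF2-NanoLuc fusion plasmid to measure decay, provided your reader does luminescence. A standard chase would struggle because your vehicle control starts almost invisible.

Begin with qPCR for NFE2L2 and NQO1. Then pretreat with vehicle or compound, add 10 µM MG-132, and blot at 0, 30, 60 and 120 minutes for NRF2 near 100 kDa. A steeper rise with compound suggests increased synthesis, whereas similar slopes suggest stabilisation. Keep it short, because prolonged proteasome inhibition suppresses translation. Faster accumulation with unchanged mRNA points to translation.

For decay, transfect a little reporter, around 5 to 10 ng per well of a 96-well plate, since excess NRF2 saturates KEAP1. Pretreat for two to four hours, add 100 µg/mL cycloheximide, and read replicate wells over 0 to 90 minutes. Budget for substrate, and check that MG-132 raises the signal. A longer half-life with compound is direct evidence of stabilisation. Without luminescence, use tagged NRF2 and westerns.

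If synthesis wins, use a ten-minute puromycin pulse to check global translation. A 5′ UTR reporter would then be the better purchase, so order after the MG-132 result. Allow two weeks for that, three for reporters and one for repeats.

Don't rely on PP242 alone to implicate mTOR-driven translation, because it can block NRF2 induction in HEK293T cells, probably off-target. This may not hold everywhere, so if you use it, compare 1 µM PP242 with 250 nM borrowed Torin1, adjusting to equal phospho-4E-BP1 suppression. Suspect mTOR only if both block the increase.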